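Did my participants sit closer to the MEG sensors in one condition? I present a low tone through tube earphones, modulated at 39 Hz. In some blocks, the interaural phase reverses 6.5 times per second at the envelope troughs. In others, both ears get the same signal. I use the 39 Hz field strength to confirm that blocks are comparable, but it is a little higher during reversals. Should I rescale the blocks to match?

Rescaling would treat a possible brain response as a sensitivity error and shrink your reversal response with it. That response has harmonics, and 6 × 6.5 is exactly 39. Magnetic fields add just as voltages do, so this harmonic can enlarge the peak even though a lone phase change can briefly suppress it.

Check position with your head coils, and judge quality from rejected epochs and noise between harmonics. Then cut epochs containing whole switching cycles, average their complex spectra, and examine the harmonic series in both conditions. Are there reversal peaks at 32.5 and 45.5 Hz about as large as the excess at 39 Hz? If so, overlap is plausible, and envelope strength should come from the control blocks. Subtracting peak heights would ignore phase.

Next time, try 78 Hz modulation, where little harmonic energy should remain to bias your check. Interleave controls with equally large jumps shared by both ears. Pilot this first, because the expectation comes from limited EEG evidence, and those side peaks could also mean that the envelope response itself fluctuates.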